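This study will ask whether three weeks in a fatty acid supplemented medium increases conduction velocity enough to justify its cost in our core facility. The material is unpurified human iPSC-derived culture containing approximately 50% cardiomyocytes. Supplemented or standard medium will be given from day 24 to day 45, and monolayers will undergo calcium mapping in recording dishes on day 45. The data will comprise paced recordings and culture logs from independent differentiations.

The primary analysis will include only monolayers transferred to recording dishes on day 16 and left there throughout treatment. Treating cells in their original wells and transferring them near the end would risk poor reconnection, which becomes likely when unpurified cultures are dissociated beyond about day 20. Velocity would then reflect how well the sheet reassembled as well as the medium. Logs will be checked for transfer day separately from recording day.

Each sheet will be assessed for 1:1 capture and continuous wavefronts at 60 and 100 bpm. At the faster rate, we will correlate traces from two equal regions at least 10 mm apart along the propagation path, after aligning their first peaks. Values below 0.8 will be flagged, subject to calibration against controls, and amplitude maps will be inspected for islands. Flagged sheets will be reported for each medium.

Velocity and maximum capture rate will be compared between media within each differentiation, alongside undissociated wells of equal age. Because evidence for the timing is limited, a pilot will compare transfers on days 14, 18 and 24, all mapped on day 45.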